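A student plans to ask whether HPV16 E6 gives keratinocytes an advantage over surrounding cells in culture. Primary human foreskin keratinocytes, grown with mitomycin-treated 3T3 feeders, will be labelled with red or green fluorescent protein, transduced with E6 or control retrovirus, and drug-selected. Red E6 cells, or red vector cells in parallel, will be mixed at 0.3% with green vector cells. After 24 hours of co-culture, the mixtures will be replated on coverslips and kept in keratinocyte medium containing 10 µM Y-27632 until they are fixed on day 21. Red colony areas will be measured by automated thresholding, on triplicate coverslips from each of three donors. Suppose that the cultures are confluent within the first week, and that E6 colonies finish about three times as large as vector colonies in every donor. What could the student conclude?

In this assay, rare red founders grow into separate colonies among green neighbours. Once the sheet is confluent, further expansion means competing for occupied space, and red vector colonies show how much territory a cell gains without E6.

Y-27632 deserves a thought, because ROCK inhibition with feeders promotes keratinocyte proliferation and restrains differentiation. Could it have produced the difference? It reaches E6 cells, vector cells and their neighbours alike, so any general growth boost is shared. By helping control cells stay proliferative, it would, if anything, be expected to narrow E6's lead. A threefold difference still requires an effect of E6. Labelling, transduction and selection are also matched, and the result holds in all three donors.

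The student can therefore conclude that E6 gives primary keratinocytes an advantage over surrounding control cells in these cultures, allowing them to occupy about three times the area by day 21. That endpoint measures the cumulative advantage, including any gained before confluence.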